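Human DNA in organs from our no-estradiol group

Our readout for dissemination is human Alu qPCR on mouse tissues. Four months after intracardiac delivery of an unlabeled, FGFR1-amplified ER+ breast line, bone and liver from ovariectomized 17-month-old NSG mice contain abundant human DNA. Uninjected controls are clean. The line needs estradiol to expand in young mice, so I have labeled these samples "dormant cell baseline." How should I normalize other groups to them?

Best answer: Readings like these can arise when seeded cells grow into metastases, which aged hosts can permit in body and brain without ovaries or added estradiol. A hormone requirement established in young mice therefore cannot justify your dormancy label.

Before normalizing, section those organs and stain for human cytokeratin and Ki-67. Compare human DNA at early and late harvests in age-matched animals, with humane endpoints that anticipate heavy systemic burden. Few lines have been examined this way, so verify yours. Growth would not prove complete estrogen independence, because non-ovarian sources remain.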